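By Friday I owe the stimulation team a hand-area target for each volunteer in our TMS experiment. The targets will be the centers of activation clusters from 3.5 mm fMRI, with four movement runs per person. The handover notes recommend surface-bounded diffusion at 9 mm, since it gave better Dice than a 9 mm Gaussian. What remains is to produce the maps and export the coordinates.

Smoothing can move cluster centers, so that recommendation needs checking first. With voxels this coarse, bounded diffusion averages far fewer of them and could win by doing less. I'll run unit-variance white noise repeatedly through each person's pipeline, calculate N = 1/output variance, and find the narrower Gaussian with the same median gray matter N, checking it against real residuals. Both then compete with no smoothing against held-out runs. Only a lead at matched N supports the boundaries. If unsmoothed maps agree best and give repeatable centers, I'll export those.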